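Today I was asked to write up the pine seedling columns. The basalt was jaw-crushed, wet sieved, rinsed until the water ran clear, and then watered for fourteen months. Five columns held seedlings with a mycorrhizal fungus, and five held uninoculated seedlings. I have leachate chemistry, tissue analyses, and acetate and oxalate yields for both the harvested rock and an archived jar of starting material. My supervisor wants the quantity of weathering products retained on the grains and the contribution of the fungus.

What catches my eye is that the archived rock was crushed but never leached for long. Clear rinse water does not make it a stable blank. It may well yield more than the harvested basalt, probably because its microfractures and clinging fines are still intact. Subtracting it would mix the gain of products with the loss of that reactivity, and could even reverse the sign.

I will convert the reagent-blank-corrected yields to moles per column and show initial and final acetate-extractable and oxalate-extractable pools side by side. Their difference gets the heading "net change in extractability."

For the fungus, I will take the inoculated mean minus the uninoculated mean, with a confidence interval. Both groups had fourteen months of watering, so that is a fair relative effect. Leachate export less inputs, plus seedling uptake, goes in its own table as minimum release.

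I must tell my supervisor that the quantity of secondary products remains unresolved. Before claiming any, I need evidence from grain surfaces and from extract ratios compared with the primary minerals and glass.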